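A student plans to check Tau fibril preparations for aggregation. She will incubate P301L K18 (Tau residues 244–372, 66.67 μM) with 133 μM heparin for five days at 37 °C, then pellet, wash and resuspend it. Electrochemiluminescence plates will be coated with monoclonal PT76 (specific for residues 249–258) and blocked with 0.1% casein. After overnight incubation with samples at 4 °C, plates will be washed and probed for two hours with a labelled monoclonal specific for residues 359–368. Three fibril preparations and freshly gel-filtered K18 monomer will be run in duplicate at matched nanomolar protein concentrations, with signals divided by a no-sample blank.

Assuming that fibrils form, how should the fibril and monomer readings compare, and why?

Consider what a molecule needs in order to give a signal here. It must bind PT76 through residues 249–258 and the labelled antibody through residues 359–368. Every K18 monomer contains both sites, separated by about a hundred residues of flexible, disordered chain, so there is ample room for both antibodies to bind at once. A sandwich assay becomes selective for aggregates when capture and detection use the same epitope, because a monomer's only copy is occupied by capture, or when an antibody recognises an aggregate-specific conformation. This pair has neither feature. Gel filtration won't help, since pure monomer is itself a complete target, and nanomolar concentrations are plenty for electrochemiluminescence.

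Fibrils could still gain an advantage through multivalent binding and by carrying many labels per captured particle. For that to make the assay selective, though, nearly all captured monomer would have to dissociate during washing and detection, which is unlikely with a good monoclonal. Working in the other direction, matched protein concentrations mean far fewer fibril particles than monomers, those particles diffuse more slowly, and packing or clumping may hide some epitopes. These effects could move the ratio either way.

She should expect both fibrils and monomer to read well above the blank, with monomer quite possibly matching or exceeding the fibrils. The exact order can't be predicted, and it would not measure aggregation. In particular, a high monomer reading would not mean that her control had aggregated. She should instead use PT76 for both capture and detection, checking across a dilution series that monomer stays near the blank while fibrils give a strong signal. Thioflavin T fluorescence or electron microscopy can then confirm that the multimers are fibrillar.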